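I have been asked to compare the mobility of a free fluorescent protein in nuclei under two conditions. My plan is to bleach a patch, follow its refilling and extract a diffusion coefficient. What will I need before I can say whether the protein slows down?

I need more than a lower D, which a few percent of slow molecules could produce alone. That ambiguity is established for EYFP in feline kidney cells. Actual slow pools turn up in some labs but not others, and general hindrance can look alike, so I must check each condition. I'll simulate my real bleach timing and nuclear shapes, beginning with one component. If purified protein in viscous solution fits but nuclei repeatedly don't, I'll try two. If that cures the mismatch, I'll compare fast D and slow fraction separately. Otherwise, I'll drop the second.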